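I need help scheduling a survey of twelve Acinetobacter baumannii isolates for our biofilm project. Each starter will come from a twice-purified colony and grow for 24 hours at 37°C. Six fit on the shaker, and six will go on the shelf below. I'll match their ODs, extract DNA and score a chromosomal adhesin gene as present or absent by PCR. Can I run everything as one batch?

Mixed cultures would be most people's concern, but your purified colonies deal with that.

The shaker and shelf do catch the eye, since cells grown differently can carry different physiological states into an otherwise uniform test. In this species, a static starter gives much more 24-hour biofilm on glass than a shaken one at the same OD, which is why starters for heavy biofilm are grown without shaking.

For that carryover to matter, however, the measurement must depend on how the cells behave. Yours asks only whether a gene is in the chromosome, and a day's agitation won't change that. Grow all twelve as planned, extract them together, and run one PCR batch with your normal positive and no-template controls. There is no need to wait for shaker space.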